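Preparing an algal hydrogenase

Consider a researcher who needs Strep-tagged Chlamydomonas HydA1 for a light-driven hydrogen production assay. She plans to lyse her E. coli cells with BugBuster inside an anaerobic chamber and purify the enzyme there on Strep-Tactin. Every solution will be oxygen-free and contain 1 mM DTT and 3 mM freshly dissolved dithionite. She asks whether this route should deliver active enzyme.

The suitability of a lysis reagent depends on the enzyme and the conditions. The multisubunit hydrogenase HydABCD from Caldanaerobacter loses nearly all its activity during B-PER extraction, although the protein can still be purified. It should be sonicated under gas protection in its full buffer, including 1 mM DTT and 2 mM FMN. For unfamiliar relatives of that complex, comparing both methods on halves of one pellet is a sensible precaution.

HydA1, however, is a single-subunit enzyme that stays highly active after BugBuster lysis when handled strictly anaerobically with dithionite, as does Clostridium CpI. The proposed work meets those conditions, and its reductant concentrations are workable on Strep-Tactin.

The researcher's effort is therefore best spent on routine handling. She should equilibrate the resin with anaerobic buffer, keep tubes sealed during centrifugation, and make up the dithionite on the day, as HydA1 appears to decline more rapidly without a fresh supply. She can then lyse with BugBuster as intended, load the cleared extract, and take the eluted enzyme into her hydrogen production assay.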